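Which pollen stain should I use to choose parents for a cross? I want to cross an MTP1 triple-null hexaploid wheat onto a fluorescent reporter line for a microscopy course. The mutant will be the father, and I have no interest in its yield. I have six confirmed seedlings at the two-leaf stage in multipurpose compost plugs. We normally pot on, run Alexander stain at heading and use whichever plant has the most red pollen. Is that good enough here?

Use iodine, but change how you grow the fathers first, or none is likely to have usable pollen. Wheat with no MTP1 cannot trap excess zinc in its nodes. Even multipurpose compost with nothing added can overload the flowers and cause complete sterility. Reversing the cross fails because the carpels are affected too, and lean soil with half the zinc still leaves the plants unable to self.

While they are small, take the plugs apart and wash the roots bare. Grow them in a 50:50 mix by volume of sand and perlite, next to some wild-type siblings. Feed three times a week with a complete solution made up to contain only 0.005 µM ZnSO₄.

Just before the anthers open, stain some pollen with iodine and choose plants whose grains go black with starch. Alexander stain can fool you, as dead, partly filled grains also go red. If you find stubby anthers and starchless pollen, measure anther zinc before altering the feed. Support for this approach comes from a single cultivar, so bag one ear to confirm fertility in yours.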